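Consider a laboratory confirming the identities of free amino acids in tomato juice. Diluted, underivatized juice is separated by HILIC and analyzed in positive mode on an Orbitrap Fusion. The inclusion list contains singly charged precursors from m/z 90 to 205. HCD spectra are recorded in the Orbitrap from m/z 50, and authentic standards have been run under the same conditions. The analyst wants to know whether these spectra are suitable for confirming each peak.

A hasty decision to raise the first mass would discard some of the best evidence here, including the amino acid fragments at m/z 70, 72 and 84.

The temptation comes from a problem with larger compounds. On the Fusion, Orbitrap-detected HCD fragments above roughly five times the first mass can be poorly detected. A start of 50 then degrades spectra for precursors above about m/z 250, so a general metabolomics method is better started near 85, with smaller fragments collected separately. Results differ among laboratories, and anyone adding heavier analytes should check by running a heavy standard at both starts.

In this assay, however, the largest precursor is m/z 205. Every precursor and fragment falls below 5 × 50 = 250, so the existing setting is appropriate.

Keep the spectra and proceed normally. Match each peak's retention time and accurate precursor mass to its standard, then compare the fragment spectra head-to-tail over their shared range. Rely on chromatographic separation to help distinguish leucine from isoleucine.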